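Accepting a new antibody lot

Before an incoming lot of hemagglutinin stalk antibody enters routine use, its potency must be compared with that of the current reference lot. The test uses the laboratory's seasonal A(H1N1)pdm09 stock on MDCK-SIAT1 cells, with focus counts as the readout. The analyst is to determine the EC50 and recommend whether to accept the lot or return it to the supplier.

The counts behind a lot's EC50 come from infections that both start and spread far enough to be scored. Antibody in the overlay can therefore affect the result. One stalk antibody, and possibly others, shows an EC50 about 3 to 17 times higher when washed off after adsorption than when kept present, with some A(H1N1)pdm09 and A(H3N2) viruses on these cells. Comparing a washout result with a continuous-exposure reference value could thus condemn a good lot.

1. Test both lots in the same run, because an archived value may reflect different antibody timing.
2. Make about eight threefold dilutions of each in triplicate, plus untreated controls. A span of 30 to 0.014 μg/ml brackets an expected EC50 of 0.6 μg/ml. Reserve enough of every dilution for the overlay.
3. Add virus sufficient for 30 to 60 foci per well, which keeps foci countable, and preincubate for 1 h at room temperature.
4. Transfer to cells in 24-well plates for 1 h at 37°C to allow adsorption.
5. Replace each mixture with 0.5% Avicel in EMEM containing the same lot at the same concentration. This is the critical step, since plain overlay can hide most of the potency.
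6. Incubate for 16 to 20 h at 37°C, then wash, fix and stain for nucleoprotein. Count only clusters of five cells or more, so that both lots share one endpoint.
7. Fit both curves and divide the new EC50 by the reference EC50. Enter "antibody present throughout" on the record, because these values do not isolate neutralization of the inoculum.

Retain step 3 unless parallel overlay-only and continuous titrations of this antibody and virus agree within about twofold. Accept the lot if its ratio meets the laboratory's preset limit with both lots kept in the overlay, and repeat any run in which their timing differed.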